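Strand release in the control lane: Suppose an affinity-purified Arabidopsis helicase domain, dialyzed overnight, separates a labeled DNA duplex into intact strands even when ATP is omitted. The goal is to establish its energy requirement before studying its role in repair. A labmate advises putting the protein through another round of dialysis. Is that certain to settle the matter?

Without that step, you risk calling an ATP-dependent enzyme independent or chasing a contaminant that is not there. For the thioredoxin-tagged core of phage Wildcat Gp80 in vitro, yes, it works: the protein unwinds without added ATP after overnight dialysis and requires ATP after more. Removal of carried-over nucleotide is the presumed reason. Success is not established for your plant protein, so run it as a comparison.

Dialyze half against fresh buffer and hold half at the same cold temperature. No set time applies, but the Gp80 shift in A260/A280 from about 1 to about 0.6 is a rough marker. Confirm protein by 12% SDS-PAGE and assay equal concentrations with and without 4 mM ATP.

Inactivity with ATP in either half suggests damage. If both still work without ATP, carryover is not excluded, so extend the dialysis and test for nucleic acid, nucleases and passive melting. If both now need ATP, storage sufficed and either will do. If only the redialyzed half needs ATP, use it for the repair work.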